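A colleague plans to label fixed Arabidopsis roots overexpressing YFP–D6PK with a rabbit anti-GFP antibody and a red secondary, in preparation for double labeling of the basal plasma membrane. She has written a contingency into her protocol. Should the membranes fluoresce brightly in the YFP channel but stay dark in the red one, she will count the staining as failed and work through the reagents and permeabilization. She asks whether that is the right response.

Her response is right. A dark membrane can be normal in these roots when the primary is the phospho-S310/S311 antibody. That reagent needs phosphate or aspartate at those sites, leaves untreated wild type unstained at the membrane, and stains internalized protein after brefeldin A. Her primary recognizes the tag, whatever the phosphorylation state of the kinase. Bright YFP shows that its target is present, so a missing signal is a technical fault and brefeldin A has nothing to add.

She should work in this order.

1. Confirm that the antibody recognizes YFP and is suitable for fixed samples. Most GFP antibodies bind YFP, but some work well only on blots.
2. Check that the secondary is directed against rabbit antibodies and that the laser and detection window suit its dye. A mismatch would blank every slide.
3. Stain parallel roots with a rabbit primary that is already reliable in whole mounts. Success points to the anti-GFP antibody, while failure points to the shared reagents or tissue preparation.
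4. If both primaries fail, prepare fresh wall-digesting enzymes and detergent solution, and adjust those incubations one at a time. YFP can fluoresce in cells that antibodies cannot enter.
5. If only anti-GFP fails, use a fresh aliquot and run a short dilution series. If that does not help, review the fixation time, since excessive crosslinking can hide epitopes, or change to another GFP antibody.
6. Include untransformed roots and a sample without primary in the repeat. These will show whether any recovered signal is merely background.
7. Image the two channels sequentially, so that YFP emission is not mistaken for antibody signal.

The plan is approved as written. She should begin double labeling once the red signal follows YFP at the membrane and both negative controls stay dark.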